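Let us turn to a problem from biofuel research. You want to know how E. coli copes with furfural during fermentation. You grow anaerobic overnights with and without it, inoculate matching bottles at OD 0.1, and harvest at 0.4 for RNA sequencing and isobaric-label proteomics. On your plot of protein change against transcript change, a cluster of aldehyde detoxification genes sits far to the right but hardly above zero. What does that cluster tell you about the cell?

Before you answer "translational control," ask what the control cells were doing last night. They were fermenting and accumulating acetaldehyde, which can induce aldehyde detoxification. Meanwhile, the treated cells may have removed their furfural and relaxed. Your carefully matched overnights can therefore finish with the difference reversed, in genes nobody would list as stationary-phase markers.

Two doublings erase the old RNA, but a quarter of the biomass is inherited. Call that fraction f. A stable protein's ratio should be [fT + (1 − f)r] / [fC + (1 − f)], where r is the mRNA ratio, assumed constant, and T and C are the treated and control inoculum levels relative to steadily growing controls. Imagine that r is 5, T is 2 and C is 14. You get exactly one, with perfectly ordinary translation.

The evidence for this explanation is circumstantial, so test it. Measure those proteins in each inoculum separately, and harvest again after about eight doublings of exponential growth. Favor post-transcriptional regulation if the gap persists, the protein is short-lived, or the inocula cannot account for it.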